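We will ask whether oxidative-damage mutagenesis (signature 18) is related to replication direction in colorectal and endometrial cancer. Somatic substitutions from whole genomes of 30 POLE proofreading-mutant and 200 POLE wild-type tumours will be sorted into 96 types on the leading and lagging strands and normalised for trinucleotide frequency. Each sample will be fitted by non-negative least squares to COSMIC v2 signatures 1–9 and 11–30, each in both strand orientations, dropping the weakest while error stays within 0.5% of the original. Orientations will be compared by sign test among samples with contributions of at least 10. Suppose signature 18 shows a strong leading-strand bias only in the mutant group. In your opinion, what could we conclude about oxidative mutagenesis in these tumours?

Looking at the fitting set, I notice that signatures 1–9 and 11–30 leave out signature 10, the POLE proofreading signature. In the 30 mutant tumours, that process probably accounts for a large share of the mutations, often hundreds of thousands per genome. Least squares has to approximate those counts with whatever remains. Signature 10 has a huge C>A peak at TCT, and signature 18 is dominated by C>A with a prominent TCT component, so it is a natural substitute.

Would the misassigned mutations carry a strand bias? Polymerase epsilon copies the leading strand, and its unproofread errors are strongly asymmetric, so signature 18 would inherit that asymmetry. The wild-type tumours have no such errors to misassign. That predicts the supposed result without any change in oxidative damage.

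I then ask whether the leakage would be large enough. Just 1% of 100,000 polymerase errors is 1,000 mutations, far above the threshold of 10 and potentially comparable to the true oxidative contribution, and I would expect much more leakage than that. Pruning will retain signature 18 because it improves the fit, and the 0.5% rule only compares against an already poor model. The sign test will register the same systematic error in tumour after tumour.

I would conclude nothing about oxidative mutagenesis in the mutant group from this result, because the bias most likely belongs to POLE errors labelled as signature 18. I would refit with signature 10 in both orientations, or with the newer SBS10a and SBS10b alongside SBS28 and SBS14, and inspect the residuals at TCT. I would also simulate strand-biased POLE mutations plus unbiased signature 18 and run both fits. I expect the mutant-specific bias to shrink greatly or vanish, and would consider an oxidative explanation only if it exceeded the simulated leakage and extended to contexts where POLE contributes little.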